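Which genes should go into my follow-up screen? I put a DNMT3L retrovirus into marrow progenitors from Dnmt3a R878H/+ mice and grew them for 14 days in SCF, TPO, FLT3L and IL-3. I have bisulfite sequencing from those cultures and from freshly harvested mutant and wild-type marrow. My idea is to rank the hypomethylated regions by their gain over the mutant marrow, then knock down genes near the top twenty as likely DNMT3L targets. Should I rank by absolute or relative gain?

Before ranking anything, sequence mutant cells carried through the same 14 days with empty vector, and measure gains from there. R878H/+ cells keep some DNMT3A activity and recover part of their missing methylation in culture, probably because the cytokine conditions keep DNMT3A abundant. Either of your rankings could fill the screen with regions that would have recovered without DNMT3L.

Keep the region list from your fresh mutant versus fresh wild-type comparison. For each region, call the fresh wild-type level W, the empty-vector level C and the DNMT3L level T. Shortlist regions where T − C is consistently positive across mice, then rank by (T − C)/(W − C). Set aside those where C is already close to W, since the ratio becomes unstable. A region that went from 30% to 60% would look exciting, but if its control reached 55%, only five points would belong to DNMT3L.

Evidence for this drift comes from few replicates in one culture system, so rerun both arms side by side instead of subtracting an assumed amount.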